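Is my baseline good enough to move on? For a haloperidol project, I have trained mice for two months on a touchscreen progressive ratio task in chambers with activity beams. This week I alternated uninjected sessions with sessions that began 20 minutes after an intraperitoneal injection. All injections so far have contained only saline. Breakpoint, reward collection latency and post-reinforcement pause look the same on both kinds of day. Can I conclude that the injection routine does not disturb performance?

Calculate each mouse's mean breakpoint on injection days minus its mean on uninjected days, and put a confidence interval around the average difference. Do the same for collection latency and pause. If the intervals exclude changes large enough to matter, and breakpoints are not drifting across days, your conclusion is sound and you can start dosing.

Steady performance can mislead when a dopamine antagonist is in the animal. Heavily practised, cued actions may survive exposure that already reduces spontaneous movement, so normal task scores cannot show that such a drug did nothing. Your mice have received only saline, however. There is no receptor blockade for their training to conceal, and your question concerns task performance, which you measured directly. The ordinary paired comparison answers it without further evidence from the beams.

When haloperidol testing begins, include its own vehicle sessions in a counterbalanced order. Baseline breakpoints can shift between experiments, so this week's saline sessions should not double as the drug's control.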